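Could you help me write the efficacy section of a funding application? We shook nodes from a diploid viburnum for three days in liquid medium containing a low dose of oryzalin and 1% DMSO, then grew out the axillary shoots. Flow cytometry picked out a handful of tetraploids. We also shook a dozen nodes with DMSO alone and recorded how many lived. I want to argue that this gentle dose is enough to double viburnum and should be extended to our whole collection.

Your DMSO nodes were scored for survival but never for ploidy. Shaking in liquid with solvent can itself yield tetraploids and mixoploids, even from diploid axillary buds, so your handful might have appeared without oryzalin. Evidence for this background is limited, and you need to measure it in your own clone.

A dozen nodes cannot settle the question. Zero polyploids among n shoots gives a 95% upper limit near 3/n, so ruling out a 5% background takes about 60 screened shoots.

Check untreated stock for mixoploidy, then repeat the treatment alongside an equally large drug-free group with identical DMSO, shaking, duration and subcultures. Run one shoot per survivor from both groups through the cytometer, tallying tetraploids, mixoploids and octoploids separately. Calculate tetraploids per starting node and per survivor. Subtract the control yield, attach a confidence interval, and apply Fisher's exact test.

Propose this dose only if it clearly beats the control. If the deadline comes first, write that tetraploids were recovered after treatment and that oryzalin's contribution remains to be measured.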